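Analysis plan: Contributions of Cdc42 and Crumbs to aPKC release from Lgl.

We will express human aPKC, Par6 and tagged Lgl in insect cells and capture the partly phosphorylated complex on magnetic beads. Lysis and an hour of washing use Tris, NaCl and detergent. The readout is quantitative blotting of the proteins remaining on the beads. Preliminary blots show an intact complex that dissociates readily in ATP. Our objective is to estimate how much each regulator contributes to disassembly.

An hour without nucleotide could drain ADP from the stalled kinase. Adding ATP directly would then bypass ADP departure, inflating basal release and understating regulation. Our primary comparison will therefore use ADP-preloaded beads, with unloaded beads run alongside.

Loading will use 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, for a duration beyond which ATP-only release stops decreasing. No wash will follow. Reactions will receive buffer or 100 µM ATP, each with neither, either or both regulators, at one ADP concentration. The regulators will be 1.4 µM constitutively active Cdc42 with 100 µM GTPγS, and 100 µM Crumbs C-terminal peptide.

We will sample for 15 minutes at 16 °C, normalize aPKC to Lgl and time zero, and fit F(t) = P + (1 − P)exp(−kt), with rate constant k and resistant fraction P. Regulation predicts that loading raises retention in ATP and that regulators reverse this. We will seek missing partners only if loading has no effect. Because blots reveal occupancy only indirectly, mechanistic claims will await ADP dissociation measurements.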